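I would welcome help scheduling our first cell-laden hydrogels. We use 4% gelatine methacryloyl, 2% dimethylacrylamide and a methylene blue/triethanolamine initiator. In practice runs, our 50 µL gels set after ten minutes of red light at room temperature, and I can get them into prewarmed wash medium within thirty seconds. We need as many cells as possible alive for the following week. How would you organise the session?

Organise it around temperature, because speed alone is insufficient. Setting can leave most of the dimethylacrylamide unreacted, and cells tolerate it much better cold.

Move the lamp into a 4 °C enclosure and cure there, first checking that an empty gel cured this way stays intact for an hour at 37 °C. Still at 4 °C, wash each gel in 3 mL of medium for ten minutes, once or twice. Renew the medium, and only then incubate. Chill every batch equally long and measure stiffness, since cooling beforehand makes some formulations stiffer.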